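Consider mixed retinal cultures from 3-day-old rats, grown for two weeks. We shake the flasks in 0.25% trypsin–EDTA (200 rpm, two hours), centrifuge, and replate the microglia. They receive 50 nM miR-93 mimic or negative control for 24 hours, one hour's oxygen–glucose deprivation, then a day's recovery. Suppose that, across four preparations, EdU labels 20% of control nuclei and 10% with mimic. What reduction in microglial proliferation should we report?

Going from 20% to 10% halves the labelling, but we need to work out whose nuclei we counted.

Let's follow the harvest. Shaking in ordinary medium enriches microglia because they sit loosely on a layer of other cells that stays attached. Here we have added 0.25% trypsin–EDTA, which releases that layer within minutes, and we continue for two hours. We should expect essentially the whole culture to come off, including abundant Müller glia and other retinal cells, with some damage from the long digestion. Centrifugation pellets them together, and no selective replating step is described. Mild trypsinisation can isolate microglia, but that method keeps the cells left attached and discards the detached sheet.

How much contamination would matter? Müller glia divide in culture, take up mimic and incorporate EdU. As an illustration, if they made up half our cells, a fall in their labelling from 30% to 10% would give our entire result while microglia stayed at 10%. After this harvest, having half or more non-microglial cells is likely. The negative control doesn't help us assign the effect, since it contains the same mixture, and four preparations would repeat the same problem.

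We therefore can't report a microglial reduction from these data. We can report that EdU labelling fell by 10 percentage points, or 50% in relative terms, in replated mixed retinal cells after oxygen–glucose deprivation, with Müller glia probably contributing much of the signal. To get the microglial figure, we should shake without trypsin or sort for CD11b, check purity with Iba1 and a Müller marker such as SOX9, and count EdU specifically in Iba1-positive cells. If fixed samples remain, that co-staining could tell us whether the microglia responded at all.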